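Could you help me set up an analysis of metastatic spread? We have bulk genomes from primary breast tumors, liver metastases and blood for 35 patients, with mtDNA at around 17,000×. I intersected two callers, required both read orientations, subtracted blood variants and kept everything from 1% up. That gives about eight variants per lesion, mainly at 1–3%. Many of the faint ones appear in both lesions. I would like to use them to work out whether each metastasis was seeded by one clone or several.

First establish which variants you can trust. Eight per lesion, mostly faint, makes me suspect overcalling. A reproducible error can appear in both lesions, on both strands and in both callers while slipping under the limit in blood. More depth will not remove it, and it would look like shared ancestry.

1. Assemble a trusted set from your intersection, requiring over 5% in a lesion, under 1% in blood and two reads per orientation. Drop positions 513–525 and 3105–3109.

2. Pool patients and chart substitution types by strand and flanking bases, separating the control region. Elsewhere, expect mainly C>T on the heavy strand and T>C on the light.

3. Repeat for 3–5%, 2–3% and 1–2%. This is the deciding step. Stay at 5% unless each band you add keeps the trusted pattern. Climbing T>G is the main warning, and a check for oxidative C>A alone would overlook it.

4. See whether the shared sites recur in unrelated patients.

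5. Compare lesions using accepted variants only.

If your case for multiple seeding clones rests on faint variants, test a subset with independent, error-corrected libraries. Excluding them does not prove single-clone seeding either.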